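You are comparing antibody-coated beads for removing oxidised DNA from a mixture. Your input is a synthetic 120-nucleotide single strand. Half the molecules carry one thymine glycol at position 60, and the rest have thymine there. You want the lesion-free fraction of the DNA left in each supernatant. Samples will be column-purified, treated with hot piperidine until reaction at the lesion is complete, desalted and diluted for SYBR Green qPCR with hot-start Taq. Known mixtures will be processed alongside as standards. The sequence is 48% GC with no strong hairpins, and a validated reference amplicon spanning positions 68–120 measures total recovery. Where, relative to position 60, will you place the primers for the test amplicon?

Hot piperidine should cut each damaged strand at position 60, leaving fragments covering roughly 1–59 and 61–120, while the thymine-containing strands remain whole. The reference amplicon lies entirely within the downstream fragment, so it counts both populations. The straightforward design is to put one test primer on each side of the cut, so that only intact molecules amplify exponentially.

If that design overestimated the lesion-free fraction despite complete cleavage, my first suspicion would be that the PCR had rebuilt full templates from the pieces, which may both survive desalting. So I need to follow what each piece can do. The reverse primer copies the downstream fragment and stops at position 61. That copy has no overlap with the upstream fragment, or with a forward primer lying wholly before position 60. The input is single-stranded, so there is no original complement to bridge the gap either.

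Copies of intact molecules could later serve as bridges, but the upstream fragment should end in a 3′ phosphate that Taq cannot extend, and it is vastly outnumbered by forward primer anyway. Reconstruction therefore looks unlikely. Moving a primer across the lesion would actually invite trouble, because its 3′ end could pair with copies of the downstream fragment and restore the missing sequence.

Polymerase bypass of thymine glycol hardly matters once the backbone is broken. Piperidine may nick a few undamaged strands, and the longer test amplicon would suffer more than the reference, but the processed standards should absorb that, along with unequal recovery of short fragments. Moderate GC content, little structure and hot-start Taq give me no particular reason to fear mispriming.

I would flank the lesion, with the forward primer matching positions 26–45 and the reverse primer complementary to positions 76–95, giving a 70-base-pair product. I would read the lesion-free fraction from the test-to-reference ratio against the known mixtures. My only check would be to include a fully lesioned sample among those standards to establish the background. I am quite sure this ordinary placement will work.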